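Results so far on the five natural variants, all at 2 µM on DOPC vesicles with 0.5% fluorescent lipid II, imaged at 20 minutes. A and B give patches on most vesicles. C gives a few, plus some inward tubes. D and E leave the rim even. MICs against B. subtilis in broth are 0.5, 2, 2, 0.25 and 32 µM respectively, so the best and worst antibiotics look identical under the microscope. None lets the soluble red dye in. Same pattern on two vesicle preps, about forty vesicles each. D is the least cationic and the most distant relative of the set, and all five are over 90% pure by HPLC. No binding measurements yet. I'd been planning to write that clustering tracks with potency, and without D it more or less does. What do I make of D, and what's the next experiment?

Keep D in: for now, visible clustering doesn't predict potency. My best guess is that E binds poorly, while D needs cations or is hindered by the dye, which usually sits on the stem lysine and can hide clustering by stem binders. Next, measure co-sedimentation of all five with liposomes containing unlabelled, fluorescent or no lipid II, with and without 1 mM each of calcium and magnesium.

1. If D needs cations, as its lower charge hints, repeat the imaging with them.
2. If it binds only unlabelled lipid II, the dye interferes, so move it to the tail's far end or image with trace labelled D instead.
3. If it binds both regardless, the dye could still block assembly, or D may sequester lipid II without visible patches. Look for clusters by AFM with unlabelled lipid II.
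4. If it binds neither, try 25% DOPG, then test precursor accumulation in cells, since its target may differ.

Include a concentration series when you reimage, because 2 µM could miss a threshold.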